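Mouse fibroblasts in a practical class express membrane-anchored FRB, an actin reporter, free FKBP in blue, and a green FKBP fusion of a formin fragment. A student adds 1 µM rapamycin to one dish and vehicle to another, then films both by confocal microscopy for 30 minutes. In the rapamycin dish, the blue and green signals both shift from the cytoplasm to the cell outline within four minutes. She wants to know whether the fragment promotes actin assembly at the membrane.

**When would rapamycin alone be inadequate?**

It can fail when actin retains the fusion, which then needs releasing with a latrunculin A pulse, followed by washout in rapamycin.

**Does that apply here?**

No. The fragment arrived within minutes, alongside free FKBP, so her existing movies are suitable.

**How should she analyze them?**

She should divide mean actin intensity in the outer 1 µm by the cytoplasmic mean over time and compare with vehicle. A higher ratio, with the edge itself brightening, supports the fragment promoting assembly there.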